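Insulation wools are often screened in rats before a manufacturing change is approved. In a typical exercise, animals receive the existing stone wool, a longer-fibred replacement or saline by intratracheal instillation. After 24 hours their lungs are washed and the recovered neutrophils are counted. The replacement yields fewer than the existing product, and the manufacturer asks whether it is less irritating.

Such counts arise when saline enters open airspaces and carries loose cells away. Long fibres can congest and thicken tissue, possibly trapping cells, so the harsher wool may yield fewer. Dose additional rats identically, fix their unwashed lungs at 24 hours, and score coded sections of every lobe for infiltrates, early granulomas and interstitial thickening. Accept the order if sections and counts agree. If the replacement causes severe lesions, declare the comparison unresolved. Evidence for such reversals is slight and comes from mice, so let the sections show whether one has occurred here.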